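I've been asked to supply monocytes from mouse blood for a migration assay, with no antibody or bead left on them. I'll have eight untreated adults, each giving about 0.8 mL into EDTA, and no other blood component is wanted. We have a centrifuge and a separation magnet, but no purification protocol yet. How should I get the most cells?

Unlabelled cells point to negative selection, which means trusting that none of my target is in what I remove. But a distinctive part of a target can leave with the waste, making the source look poor. In crabs, one molting hormone sits mostly in small regions of its storage organ, and losing those in dissection makes a full organ seem empty.

Which monocytes might be set apart like that? Those with platelets attached. Mouse neutrophils often carry platelets, which lowers their recovery by negative selection, probably because the aggregates are discarded. Depleting donor platelets seems to double or triple their yield, on sparse evidence. Monocytes bind platelets too, but their loss is only my suspicion.

I'll first count monocytes, and their CD41-positive share, going into and out of a trial selection. If many carry platelets and go missing, I'll seek approval to give anti-GPIbα, about 2 µg/g intravenously, the day before bleeding. I'll keep that step only if platelets fall by over 90%, recovery beats isotype controls, and the cells remain unactivated and migrate normally.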